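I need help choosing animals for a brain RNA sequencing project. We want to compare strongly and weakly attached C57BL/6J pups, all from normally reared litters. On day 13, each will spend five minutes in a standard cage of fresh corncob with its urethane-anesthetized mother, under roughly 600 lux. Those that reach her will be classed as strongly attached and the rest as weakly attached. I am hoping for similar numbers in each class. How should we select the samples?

Fix the behavioral classification before collecting any tissue. On entirely clean bedding, those who run this test find that most pups of this age freeze. Your weakly attached class could consist largely of frozen pups, and sequencing would not repair that label.

Test each pup on an even layer of 100 cc of clean corncob mixed with 30 cc of soiled bedding from its own cage. Collect that bedding from a matching spot, equally long after cage change, for every litter. Clean and dry the test cage and renew the layer between pups, keeping the animals warm. The support for choosing this over clean bedding is bench experience, but it is a workable floor.

Expect about nine in ten of your pups to approach, so do not count on equal classes. From overhead video, score immobility separately from latency and time beside the mother's belly or back. Keep non-arrivals as censored observations.

Select samples across litters and across the range of approach scores, include litter and immobility in the analysis, and drop the rule that failing to arrive means weak attachment.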